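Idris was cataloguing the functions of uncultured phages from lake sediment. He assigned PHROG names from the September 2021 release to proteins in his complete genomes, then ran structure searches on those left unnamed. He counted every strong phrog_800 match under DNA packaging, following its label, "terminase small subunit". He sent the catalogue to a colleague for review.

The named proteins need structure searches too, since a misnamed family repeats its error in every genome. In Kuttervirus, phrog_800 is probably a deoxynucleoside kinase: it matches those structures and sits among nucleotide metabolism genes, far from the usual terminase pair. Idris should check each lake genome for another small subunit beside the large one, read the genes around phrog_800 and search its profile against pdb70, inspecting coverage. Where these agree, he should record a putative kinase regardless of the PHROG score, noting the original label and release. Where they conflict, he should mark the function uncertain.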